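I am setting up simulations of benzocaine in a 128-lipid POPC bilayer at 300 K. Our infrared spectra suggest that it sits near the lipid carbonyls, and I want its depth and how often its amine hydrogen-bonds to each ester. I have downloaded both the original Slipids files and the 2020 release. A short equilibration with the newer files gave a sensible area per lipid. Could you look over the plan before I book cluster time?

Most people would take the 2020 release for its better headgroup and glycerol order and confirm the area, but those checks miss a distortion just where benzocaine sits. In POPC, that release has roughly four times the sn-1 order error and brings both esters to one depth, while the area barely moves.

Plan on the original parameters, and first run drug-free bilayers with both versions under identical settings.

For each C–H bond, compute S = ⟨3cos²θ − 1⟩/2, with θ measured from the bilayer normal. Average the absolute deviations from NMR separately for sn-1, sn-2 and the headgroup with glycerol. At sn-1 C2 and C3, a gap above 0.02 between hydrogens on one carbon signals spurious splitting.

Next, measure each ester's mean distance from the bilayer center. The sn-1 ester should lie deeper by more than the block-averaged uncertainty.

Expect these checks to favor the original, although its glycerol contacts remain uncertain. The ester offset rests on structural reasoning and the effect on solutes is untested, so repeat your key hydrogen-bond counts with both versions.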